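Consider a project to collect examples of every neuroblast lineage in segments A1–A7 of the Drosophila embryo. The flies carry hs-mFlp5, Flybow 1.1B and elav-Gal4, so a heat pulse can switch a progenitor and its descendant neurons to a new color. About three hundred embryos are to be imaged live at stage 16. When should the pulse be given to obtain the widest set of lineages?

Most people would pulse once at stages 5–8, reasoning that a switched neuroectodermal cell passes its color to every descendant.

But a clone records when recombination occurred, which need not be when heat was applied. A switch before delamination would mark a whole lineage. A switch in the neuroblast after its first division would omit the first-born cells. If switching required delamination and flipase activity faded, late neuroblasts would mostly escape.

Both losses do occur. Early neuroblasts usually lose their first-born cells, and the late NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4 are seldom marked. Recombination after delamination is thus the likely explanation, though a delayed activity window favoring dividing cells also fits.

Both accounts suggest heating other embryos later, and this does deliver the six lineages. It cannot recover cells already born, so identify partial clones against DiI references.

Therefore, split the embryos into two cohorts of one-hour collections. Age them at 25°C for a further 2.5 hours and 6 hours (stage 11), respectively, and pulse each once for 28 minutes at 37°C.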